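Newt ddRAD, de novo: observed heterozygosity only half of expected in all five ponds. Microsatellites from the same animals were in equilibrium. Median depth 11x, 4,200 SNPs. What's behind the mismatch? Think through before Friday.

My best bet is that true heterozygotes are being called as homozygotes, since the microsatellites argue against inbreeding or pooled populations. There are three likely routes, in this order:

- Effective depth is too low. Newt genomes are huge, so 11 reads may be PCR copies of very few molecules. Plot individual heterozygosity against depth and recalculate FIS using only genotypes at 20x or more. If the deficit shrinks, filter harder or use genotype likelihoods in ANGSD. If it tracks DNA input or PCR cycles instead, suspect duplicates, which ddRAD can't identify without molecular tags.
- Alleles are being split into separate loci. In Stacks, rerun about 15 animals with M from 2 to 6 and n equal to M, and take the setting where heterozygosity and shared polymorphic loci level off. If you mapped reads back to consensus tags, alleles kept as separate references can make a heterozygote look like two homozygous loci. Compare the tags all-against-all with blastn, try keeping one per group at 98% identity or more, and remap, watching for excess heterozygosity from merged paralogs.
- Restriction site mutations are creating null alleles. Look for FIS rising with missingness among well-covered loci, and keep those called in at least 90% of animals.

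Do the depth and missingness checks today and run the assemblies overnight. Avoid filtering on Hardy-Weinberg proportions, which would only hide the problem.

If nothing helps by Friday, report the deficit as probably technical and rely on the microsatellites for inbreeding. Then remake about eight libraries with more DNA, fewer cycles and molecular tags, and see whether homozygous calls become heterozygous.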